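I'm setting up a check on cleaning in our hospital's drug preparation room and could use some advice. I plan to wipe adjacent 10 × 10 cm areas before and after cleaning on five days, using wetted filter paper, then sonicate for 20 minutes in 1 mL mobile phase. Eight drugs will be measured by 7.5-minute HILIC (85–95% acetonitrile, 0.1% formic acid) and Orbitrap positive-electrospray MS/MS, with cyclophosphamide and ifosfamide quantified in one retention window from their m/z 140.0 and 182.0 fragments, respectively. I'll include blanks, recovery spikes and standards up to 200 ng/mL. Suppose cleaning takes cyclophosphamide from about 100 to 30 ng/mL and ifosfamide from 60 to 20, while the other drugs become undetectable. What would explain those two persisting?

Cyclophosphamide and ifosfamide are isomers that may co-elute, so each could contribute to the other's signal. However, their chloroethyl groups sit differently, favouring different fragments. Cyclophosphamide at 30 ng/mL would need a cross-response of roughly two-thirds to mimic 20 ng/mL of ifosfamide, far above the minor overlap expected. Injecting each standard alone will confirm this.

Your materials could also affect the comparison. Paper can retain polar drugs in acetonitrile-rich solvent, and cleaner picked up by the wipe can suppress ionisation, especially for early peaks like these two. Both effects would generally lower readings rather than create residues. Your recovery spikes should expose substantial losses if they include a freshly cleaned surface, while blanks cover contaminated paper, solvent and carryover.

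The likeliest explanation is real residue left by incomplete cleaning. Both drugs are fairly stable, so detergent or alcohol mainly moves them around without destroying them, and worn surfaces can retain them. You are removing about 70% and 67%, leaving roughly 0.3 and 0.2 ng/cm² before recovery correction. The other drugs may start lower, degrade more readily or have higher detection limits. I would try repeated washing with fresh wipes, followed by a surface-compatible hypochlorite treatment and rinse, then resample.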